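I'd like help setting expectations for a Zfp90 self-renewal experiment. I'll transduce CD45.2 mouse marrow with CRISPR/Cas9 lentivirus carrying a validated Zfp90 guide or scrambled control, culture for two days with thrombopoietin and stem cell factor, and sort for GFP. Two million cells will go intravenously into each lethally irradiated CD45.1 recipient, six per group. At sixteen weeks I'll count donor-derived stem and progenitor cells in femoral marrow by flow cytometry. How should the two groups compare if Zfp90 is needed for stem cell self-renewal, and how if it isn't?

Lethal irradiation removes most of the recipient's blood-forming cells, and the graft has to rebuild the system. Progenitors and short-term stem cells supply the first weeks but are largely spent by three to four months. The CD45.2 stem and progenitor cells you find at sixteen weeks therefore descend mainly from long-term stem cells that engrafted and renewed themselves. Sorting for GFP enriches for edited cells, and their edits are inherited even if the vector is later silenced.

One thing to weigh is that some green cells will retain working Zfp90, through escaping editing or repairing in frame, and could fill in for the defective ones. To erase the difference, they would have to rebuild the whole stem cell pool from a fraction of the input. With a validated, efficient guide they should be a minority, and stem cell numbers after transplantation generally recover incompletely and depend on the functional dose. I would expect them to soften a real deficit while leaving it visible.

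If Zfp90 is needed for self-renewal, the Zfp90-guide group should have clearly fewer donor-derived long-term stem cells per femur than the scrambled group, gating on lineage-negative, Sca-1-positive, c-Kit-positive, CD150-positive, CD48-negative cells. Downstream progenitors should fall as well, and residual CD45.1 host cells may take a larger share. The mice may still survive with fairly normal marrow cellularity, so compare absolute stem cell numbers as well as donor percentages.

If Zfp90 isn't needed, and has no separate role in engraftment or survival, both groups should show high donor chimerism and similar stem and progenitor counts, within the variation between mice. Both have been through the same infection, culture and sorting, so losses from those steps are shared. Six per group should reveal a difference of roughly twofold or more, though a subtle one could be missed.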